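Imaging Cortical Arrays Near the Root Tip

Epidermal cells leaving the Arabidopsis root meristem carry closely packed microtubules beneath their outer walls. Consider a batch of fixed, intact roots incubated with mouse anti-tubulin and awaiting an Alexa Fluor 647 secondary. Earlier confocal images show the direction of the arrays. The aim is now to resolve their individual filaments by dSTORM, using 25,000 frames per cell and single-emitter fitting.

The customary 1-10 µg/mL of secondary can make reconstruction impossible in these specimens. Walls force deeper illumination, so surplus dye raises background while crowded labels produce overlapping blinks. Hold the primary near 1 µg/mL and test the secondary at 0.4, 0.1, 0.04 and 0.02 µg/mL. Adopt the concentration giving the finest localization precision with unbroken filaments, often 0.04-0.1 µg/mL. Sparse blinks along interrupted filaments suggest excessive dilution or damage. Because experience differs among laboratories, verify the optimum for each conjugate and tissue.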